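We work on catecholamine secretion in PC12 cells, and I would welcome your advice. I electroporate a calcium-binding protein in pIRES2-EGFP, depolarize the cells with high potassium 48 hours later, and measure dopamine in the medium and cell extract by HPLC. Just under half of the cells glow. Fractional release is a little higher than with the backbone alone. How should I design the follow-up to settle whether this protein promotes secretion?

Much of your dopamine comes from cells that do not express the construct, so simply repeating the assay would keep hiding over half of any change. Your backbone confers G418 resistance, which may let you deplete those cells on your present schedule. Electroporated RBL-2H3 cultures can go from roughly half positive to almost 90% after only a day in the drug. That knowledge comes from one group and one line, and PC12 cells may die more slowly, so test it first.

Double your cell input and split an EGFP transfection. After 24 hours of recovery, give one dish 0.6 mg/ml G418. At 48 hours, count survivors and compare the fluorescent fractions of live cells by cytometry. If they barely differ, try other concentrations with the same timing.

If enrichment works, treat construct and backbone cultures alike, wash out the dead cells, and stimulate equal viable numbers. Keep dividing released dopamine by the total. Confirm stronger expression by western blot, check that basal and potassium-evoked release remain normal in controls, and run an established enhancer before believing a flat result.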